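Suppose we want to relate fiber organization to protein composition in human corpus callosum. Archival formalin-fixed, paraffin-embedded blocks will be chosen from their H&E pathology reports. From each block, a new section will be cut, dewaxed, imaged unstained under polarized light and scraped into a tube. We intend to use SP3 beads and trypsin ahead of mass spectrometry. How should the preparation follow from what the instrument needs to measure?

The instrument measures peptides, and their supply depends on a chain of recoveries:

Peptide recovered = protein in the section × fraction extracted × fraction retained on beads × fraction released as peptides.

One circumstance that sharply lowers this product is reducing and alkylating a lysate of H&E-stained, fixed brain before bead clean-up. For that material, the wash must come first. Here, H&E only informs the choice of block. The section to be digested is imaged without dye, so the conventional order applies, and each step follows from the chain.

1. The starting protein depends on how much tissue is collected. Cut at a constant thickness and record the scraped area.
2. Formalin cross-links proteins and makes them hard to dissolve. Heat the tissue in SDS/Tris under the laboratory's normal conditions for fixed specimens.
3. Disulfide bonds hold protein chains together. Break them in the lysate with 10 mM DTT, allowing 45 minutes at 50 °C.
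4. Free thiols can form those bonds again. Cool the lysate and cap them with 20 mM iodoacetamide, allowing 45 minutes at 22 °C in the dark.
5. SDS interferes with both trypsin and mass spectrometry. Bind the proteins to SP3 beads in acetonitrile and wash, which also removes leftover reagents.
6. The proteins must now become peptides. Resuspend the beads in digestion buffer, digest with trypsin and collect the liquid on a magnet.
7. Signal depends on the amount loaded. Assay each digest, multiply concentration by volume to record total recovery, and inject equal peptide masses.

The resulting protein intensities can then be compared with the fiber measurements from the very same sections. Prepare every sample this way, with reduction and alkylation in the lysate and clean-up afterward.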